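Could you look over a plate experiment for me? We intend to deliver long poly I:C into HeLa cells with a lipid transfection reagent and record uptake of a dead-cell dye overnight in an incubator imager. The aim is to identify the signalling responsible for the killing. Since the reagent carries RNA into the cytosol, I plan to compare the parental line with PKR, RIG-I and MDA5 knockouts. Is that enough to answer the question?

The usual choice is a panel of cytosolic sensors, but it would lead you to give PKR all the credit and miss its partner. In HeLa cells, killing by transfected poly I:C depends on PKR and partly on TRIF, the adaptor for endosomal TLR3. TRIF signalling does little harm until PKR makes it lethal, at least in part by depleting the caspase 8 inhibitor cFLIP.

Your most important change is to transfect parental, PKR knockout, TRIF knockout and double knockout cells on one plate, each with a reagent-only control. Compare entire death curves, since a final reading can conceal partial protection.

Next, separate the inputs. Give PKR knockout cells expressing a gyrase B–PKR fusion either 10 nM coumermycin A1 to switch on the kinase, 5 µg/ml poly I:C without lipid, or both. Over 12 hours, expect to lose about half, a few and nearly all, respectively. Blot both cFLIP isoforms and cleaved caspase 8 at 3 hours.

If wells are scarce, give the RIG-I and MDA5 positions to the TRIF and double knockouts.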